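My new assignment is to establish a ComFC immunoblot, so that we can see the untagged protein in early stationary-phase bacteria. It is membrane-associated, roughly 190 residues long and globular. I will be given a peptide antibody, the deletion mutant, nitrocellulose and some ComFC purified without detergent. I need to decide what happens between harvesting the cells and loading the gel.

Left to habit, I would put the tubes in the hot block and assume that they came out representing what went in. But tolerance of temperature extremes varies from molecule to molecule, and an extract shows no outward sign of losing its least tolerant members. I remember that freezing can kill the enzyme catechol 1,2-dioxygenase, for no known reason, so that routine storage makes a functional gene seem dead.

Here the routine step would be boiling, and the casualty would be an already faint band. I could spend weeks replacing the antibody, or decide that these cells make no ComFC. A boiled standard wouldn't rescue me, since it might vanish too.

Nothing in the fold would have warned me, but ComFC's signal can in fact be lost on boiling in SDS, even though it purifies as a soluble protein. It may aggregate. That rests on one antibody, so I will test mine both ways from the start.

I will sonicate both strains on ice with protease inhibitors, then mix with reducing Laemmli buffer. Each extract, and the purified protein, gets two tubes: 10–15 minutes on the bench, and five minutes at 95 °C. After running equal amounts together, I will write into the protocol whichever treatment gives the strongest band that the mutant lacks.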